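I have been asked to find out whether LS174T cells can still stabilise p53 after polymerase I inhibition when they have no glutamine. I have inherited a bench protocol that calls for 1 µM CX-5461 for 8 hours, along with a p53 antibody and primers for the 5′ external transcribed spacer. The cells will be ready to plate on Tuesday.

What would a flat p53 band tell me? Very little, because that protocol was written for fed cells. Without glutamine, 1 µM can fail even to lower pre-rRNA, and I could end up calling the pathway broken without ever having triggered it. I couldn't blame translation either, since uL5 and uL18 are still made.

So I need to find the working dose in the deprived medium itself. I'll precondition for 16 hours with or without 4 mM glutamine, then give vehicle, 1, 3 or 10 µM for 8 hours. Each condition gets spacer qPCR and a p53 blot, normalised to vehicle in the same medium.

I'll take the lowest dose that moves both. That could be about 10 µM, though the evidence is narrow and my titration must decide. If neither moves, I'll suspect the dose. Only a pre-rRNA fall without a p53 rise sends me downstream.

CX-5461 also targets topoisomerase II, so before calling any rescue nucleolar stress, I'll check γH2AX and whether uL5/uL18 knockdown removes it.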